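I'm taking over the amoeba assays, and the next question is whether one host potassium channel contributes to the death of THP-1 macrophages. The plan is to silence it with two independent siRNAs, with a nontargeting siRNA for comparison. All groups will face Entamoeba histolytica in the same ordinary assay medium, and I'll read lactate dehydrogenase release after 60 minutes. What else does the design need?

I should run it as planned, with the usual silencing controls. The extra work I associate with potassium experiments belongs to those that add tens of millimolar salt. There, sodium and choline chloride themselves protect against amoebae, and a single high dose can make potassium look no better than its controls. Sorting that out takes dose curves.

Here every group sits in the same medium, and I am changing expression of a host gene. Silencing adds negligible salt, so a salt series would control for nothing in this comparison.

I do need to confirm knockdown and check that the transfected groups have similar cell numbers and viability. Each group gets amoeba-free wells for spontaneous release and detergent wells for maximum release, so that differences between monolayers don't pass for protection.

I'll compare each siRNA with the nontargeting control across independent experiments. If both lower channel expression and both reduce killing, I'll conclude that the host channel contributes.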